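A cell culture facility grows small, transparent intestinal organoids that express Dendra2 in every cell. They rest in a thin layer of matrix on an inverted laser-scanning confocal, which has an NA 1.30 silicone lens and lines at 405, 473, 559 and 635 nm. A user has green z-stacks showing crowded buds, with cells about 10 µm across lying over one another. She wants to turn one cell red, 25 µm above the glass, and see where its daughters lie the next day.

The telling detail is that other labeled cells lie on the optical axis, so the light must cross them.

Consider a beam of power P whose cross-section at distance z from focus is A(z). Its intensity is P/A. Conversion at 405 nm takes one photon, so conversion summed over a plane is proportional to (P/A) × A = P. Every plane receives the same total, merely spread more widely, and lowering the power leaves that geometry unchanged.

In primed conversion, blue light makes a millisecond-lived intermediate that red light converts. Without saturation, the local rate should follow the product of the intensities. The total per plane is then proportional to (Pblue/A) × (Pred/A) × A = Pblue × Pred/A, which falls away from focus. This simplified model is a probable explanation rather than a proven one.

A high numerical aperture makes A grow steeply with z, so overlapping visible beams suffice without separating optics. At NA 1.30, expect a zone about 4 µm thick at 20 µm depth and 8 µm at 50 µm. Low NA loses this advantage, and near-infrared light may too, possibly by focusing at a different depth.

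The procedure follows:

1. Use the NA 1.30 lens and keep the target near the glass.
2. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, measured at the sample.
3. Scan a 4–5 µm circle at the cell's center with both lines on simultaneously, at about 2 µs per pixel, for several seconds to a minute.
4. Check with 559 nm between bouts. Build weak signal with more time, because more blue bleaches Dendra2.
5. Confirm a single red cell in side views of a z-stack.

The widths are gel values and may differ in organoids. Use spares to check cell health and find the shortest exposure still visible the next day.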